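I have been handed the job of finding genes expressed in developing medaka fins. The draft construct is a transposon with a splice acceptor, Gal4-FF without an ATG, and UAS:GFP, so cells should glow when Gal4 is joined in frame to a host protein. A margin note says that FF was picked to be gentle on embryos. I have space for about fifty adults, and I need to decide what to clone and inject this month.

The missing ATG matters most. My activator will be made at endogenous levels with another protein attached, which is probably why Gal4-FF can yield no lines in zebrafish traps like this. Overexpressed Gal4-VP16 is toxic, but that harm has not been evident with trap fusions. Being gentle could cost me a whole generation.

I will therefore build a Gal4-VP16 version as my default. The evidence is limited to one zebrafish backbone, so I need to check it in medaka. I will inject both versions side by side, starting from about 25 pg of plasmid with and without 25 pg of transposase mRNA. I will image with identical settings at a stage matching a three-day zebrafish, and look for deformities too.

Controls without transposase should be dark. With it, I want nearly all embryos to have fluorescent cells and 20–30% to be bright. If FF is dimmer, I will drop it, since extra founders may not compensate. Then I will raise the brightest 20–30%, cross them to a red UAS tester, and work out my own yield.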